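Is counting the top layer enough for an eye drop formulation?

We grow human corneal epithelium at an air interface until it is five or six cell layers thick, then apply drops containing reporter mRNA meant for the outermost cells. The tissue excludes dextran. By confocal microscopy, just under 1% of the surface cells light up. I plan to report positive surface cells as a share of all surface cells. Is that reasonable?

Yes. Counting the uppermost cells causes trouble in cultures meant to be one layer thick, where rare positives may be unpolarized strays sitting on the sheet you care about. Your tissue is deliberately stratified, and its outer cells are the intended target, so excluding them would discard the delivery you want to measure. Choose fields before looking at the reporter, set the threshold on untreated tissue, and calculate 100 × positive superficial cells / all superficial cells for each insert. Label the result as delivery to the superficial layer.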